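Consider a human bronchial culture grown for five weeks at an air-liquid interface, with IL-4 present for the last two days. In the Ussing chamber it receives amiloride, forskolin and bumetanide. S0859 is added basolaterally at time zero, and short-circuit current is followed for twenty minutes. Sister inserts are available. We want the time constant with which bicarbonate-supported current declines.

The IL-4 matters because it greatly increases calcium-activated chloride currents. Such channels may carry the normally small transient that S0859 evokes, since it survives CFTR block and is inhibited by CaCCinh-A01. That assignment is unproven, so the transient must be measured.

Parallel currents add, giving

I(t) = I∞ + A·exp(−t/τ) + B(t),

where I∞ is the plateau, A the decaying amplitude and B the transient. Ignoring B makes inhibition look delayed and distorts τ.

An IL-4-treated sister insert under CFTRinh-172 gives the baseline-corrected response

C(t) ≈ B(t) − D(t),

where D is any sustained inhibition occurring without CFTR, as it does in some preparations. Hence

I(t) − C(t) ≈ I∞ + A·exp(−t/τ) + D(t).

Subtraction therefore works only when D is zero, meaning C returns to baseline. Even then it is approximate, because CFTR block alters chloride's driving force.

Otherwise, make B negligible. Either fit after the control's transient ends, or apply CaCCinh-A01, verifying that it removes B and preserves CFTR current. Valid routes should agree on the apparent τ. If B persists through most of the decline, report only plateau inhibition.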